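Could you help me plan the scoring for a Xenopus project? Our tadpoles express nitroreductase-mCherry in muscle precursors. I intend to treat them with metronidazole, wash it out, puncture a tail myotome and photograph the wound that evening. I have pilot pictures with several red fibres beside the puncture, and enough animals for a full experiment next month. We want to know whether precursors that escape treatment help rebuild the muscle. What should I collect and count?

Evening pictures cannot answer this. In larval zebrafish, wounding after ablation can briefly turn existing fibres red, apparently because they take up mCherry from dying cells. Your pilot fibres may be the same, although earlier labelling cannot be excluded. They establish neither survival nor regeneration. I would proceed as follows.

1. Prepare metronidazole and vehicle groups, each with punctured and intact myotomes. The artefact needs both ablation and injury, so clean controls do not validate red fibres in treated wounds.
2. Take 3D stacks of the same myotomes after treatment but before puncture, a few hours afterwards, and daily for about three days. Keep the settings fixed.
3. Give every red fibre a history, which is the decisive step. If it was red before puncture, record pre-existing label. If it reddens within hours, only at treated wounds, and fades, record probable uptake. If it gains lasting label later, record candidate repair.
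4. Count only that last class. In zebrafish it appears from about one to two days, but set your window from vehicle tadpoles with similar wounds, and extend imaging if they heal slowly.
5. Film uncertain cases about every ten minutes. Real fusion shows an identifiable mononucleate cell joining a fibre while its label spreads inside.
6. Measure survival separately by counting intact mononucleate precursors against vehicle. Leave out fast-moving phagocytes carrying debris. Use an independent reporter too, because cells that the transgene misses survive unlabelled.
7. Report the excluded fibres and phagocytes. Even a few wrongly included fibres matter when real ones are scarce.

Effective ablation should sharply reduce late labelling, although a small puncture may still appear to heal. Uptake is an inference even in zebrafish, so use your time course to check whether tadpoles show the pattern. It would not readily explain persistent label or red fibres that were never injured.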